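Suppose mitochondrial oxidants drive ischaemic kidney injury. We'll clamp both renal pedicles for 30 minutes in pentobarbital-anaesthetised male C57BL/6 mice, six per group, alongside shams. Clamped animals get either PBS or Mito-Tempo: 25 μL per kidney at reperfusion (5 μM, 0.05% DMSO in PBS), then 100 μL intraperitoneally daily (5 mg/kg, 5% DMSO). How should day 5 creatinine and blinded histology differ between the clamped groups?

Let's follow the drug first, in case too little arrives. Each kidney gets 125 pmol, or roughly 0.7 μM across the tissue. Some will wash out, but repolarising mitochondria concentrate this cation a hundredfold or more. The daily dose, roughly 250 nmol, is much larger and covers the continuing oxidant production as tubules die and inflammation develops.

DMSO travels with it and is missing from our PBS group. Could that scavenger explain protection? At reperfusion we give only about 14 μg per kidney, then roughly 0.2 g/kg daily. Protective dosing is generally on the scale of grams per kilogram, so a large contribution is unlikely, though matching the vehicle is easy.

Now we follow creatinine from muscle into blood and out through filtration and some tubular secretion. It peaks around days one to two, so recovery could narrow our gap by day 5. However, thirty minutes of warm bilateral ischaemia is substantial in these males, and complete recovery by then is unlikely. Casts and damaged tubules persist longer still.

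Given our premise, we expect lower creatinine and less necrosis, cast formation, dilation and brush-border loss with Mito-Tempo than with PBS, probably without reaching sham values. Histology may separate the groups more clearly than creatinine.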